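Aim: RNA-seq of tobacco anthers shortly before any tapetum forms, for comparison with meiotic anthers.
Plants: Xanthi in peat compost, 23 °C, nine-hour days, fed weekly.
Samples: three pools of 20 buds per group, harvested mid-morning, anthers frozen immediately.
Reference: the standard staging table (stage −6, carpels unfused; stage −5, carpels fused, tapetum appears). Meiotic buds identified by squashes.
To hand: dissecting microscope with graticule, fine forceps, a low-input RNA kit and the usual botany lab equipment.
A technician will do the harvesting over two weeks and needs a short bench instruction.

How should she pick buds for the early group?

Unfused carpels make an attractive bench criterion because they can be seen under a dissecting microscope. But the carpel is standing in for an event inside a different organ. Do the two keep the same relative timing in every tobacco plant?

The table describes the material used to construct it, and nothing here shows that this was Xanthi at 23 °C under nine-hour days. Cultivar and growing conditions can shift the development of one floral whorl relative to another. With only one stage between the target and tapetum appearance, a small shift would put tapetal cells into buds whose carpels are still open. That is a risk rather than a certainty, but it concerns the defining property of the group.

Would pooling dilute the mistake? A consistent offset would affect all three pools, and even a few advanced buds could contribute tapetal transcripts. Fixed harvest times and immediate freezing control daily rhythms and handling effects, while the squashes validate only the meiotic group. Simply choosing the tiniest buds would sacrifice the aim of sampling shortly before the tapetum forms.

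The anthers themselves therefore need examining once before collection. Take about fifteen buds from these plants, spanning well before to just after carpel fusion, and record carpel state and anther length with the graticule. Fix, section and stain the anthers, then find the shortest length at which a distinct tapetal layer surrounds the sporogenous tissue. Sections are needed because squashing destroys the arrangement of the wall layers.

Set the harvest window just below that length, leaving a small margin. If all the buds with unfused carpels lack a tapetum, she can use open carpels to find candidates quickly. If some already have one, discard that cue and use length alone, extending the series downward if necessary.

With the two limits filled in from those sections, her instruction should read: “Open each bud and measure its longest anther. Keep the bud only if that anther measures between X and Y graticule divisions, and freeze its anthers immediately.”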